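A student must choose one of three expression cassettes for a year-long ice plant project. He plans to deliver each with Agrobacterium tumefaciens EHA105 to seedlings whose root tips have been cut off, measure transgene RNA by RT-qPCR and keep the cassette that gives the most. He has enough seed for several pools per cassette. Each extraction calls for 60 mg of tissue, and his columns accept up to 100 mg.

**Question 1. Which tissue will let him rank the cassettes, and why?**

He should use cotyledons. In young ice plant seedlings, EHA105 gives transient expression mainly there, occasionally in hypocotyls and at no level detectable by GUS staining in roots. Cutting the root tip increases the proportion of seedlings transformed, but the wound does not mark the expressing tissue. With root RNA he could end up ranking background noise and discarding his best cassette. Whole seedlings would probably weaken all three signals.

**Question 2. How should he produce the samples?**

He should induce the bacteria in acidic AB-MES medium with 200 µM acetosyringone and infect trimmed three-day-old seedlings. Five-day-old seedlings work nearly as well, but week-old ones respond poorly. After two days of co-cultivation and one of recovery, he should cut off the cotyledons, blot them and freeze them immediately.

Weighing spare pairs gives the pool size, n = target mass / mass per pair. If a pair weighs 1.5 mg, he needs 60 / 1.5 = 40 seedlings per pool, which is within column capacity. The expected number contributing expression is n × the fraction of seedlings staining × the fraction of those staining in cotyledons. Until he has his own rates, he can assume about three quarters, or 30 seedlings. The share of expressing cells may be far smaller.

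**Question 3. What must he check before choosing a winner?**

He should stain parallel whole seedlings given intron-containing GUS, which bacteria cannot splice, ideally with his own strain and promoters. This matters because evidence for the organ pattern is thin. He should also amplify a plant reference transcript and run no-RT and plasmid controls. If a sample yields only the reference, he should inspect the stained batch before rejecting that cassette. He can then compare normalized expression across replicate pools, remembering that the ranking applies to transiently transformed cotyledons.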